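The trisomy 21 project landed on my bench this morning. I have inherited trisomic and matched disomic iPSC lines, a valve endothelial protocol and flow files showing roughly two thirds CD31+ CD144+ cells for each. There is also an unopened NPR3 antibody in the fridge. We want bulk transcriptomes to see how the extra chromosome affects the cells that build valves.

Those matching percentages tell me little about subtype. Either line could be making more vascular endothelium, and I would mistake the resulting expression shift for a dosage effect within endocardium.

The NPR3 vial will stay shut, because it would select chamber endocardium at the expense of valve cells. What I need is the LEPR+ CLDN5− population, since LEPR includes valve endothelium and CLDN5 flags vascular cells.

My biggest practical worry is a CLDN5 antibody that binds the cytoplasmic tail and makes everything look clean. I will order extracellular binders and insist on a signal from unfixed vascular cells.

On sort day, my order is live singlets, CD144, then LEPR against CLDN5, with fluorescence-minus-one thresholds. I will count and keep the CLDN5+ cells from every harvest.

With so little validation behind this gate, each line gets a rehearsal. By qPCR, I want shared CDH5, with LEPR and ADGRG6 favoring my target and CLDN5 and A2M favoring the vascular tube. Even then, I can claim only fetal-like, endocardial-enriched cells, because chamber cells come along too.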